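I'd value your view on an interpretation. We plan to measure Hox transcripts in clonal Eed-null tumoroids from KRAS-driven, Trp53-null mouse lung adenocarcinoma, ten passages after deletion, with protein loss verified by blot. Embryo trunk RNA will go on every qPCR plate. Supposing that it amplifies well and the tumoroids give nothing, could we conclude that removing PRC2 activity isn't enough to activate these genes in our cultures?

Bad primers are the obvious objection to a blank result, and the embryo RNA would dispose of it.

Silence after removing a repressor can be deceptive when part of its activity survives under the conditions used. That probably happens in Ezh2-null tumoroids. Unlike monolayers, they leave Hox genes off, and they retain H3K27me3 at those promoters, possibly through EZH1. Their silence couldn't show that the genes stay off without PRC2.

That explanation requires some working complex, however, and you are deleting Eed, which both EZH1 and EZH2 need. Ten passages also allow ample division to dilute the old marks.

So yes, take the result at face value. Run the assay as planned and, if it comes out that way, report that the Hox genes tested remain unexpressed in these tumoroids despite the loss of PRC2.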